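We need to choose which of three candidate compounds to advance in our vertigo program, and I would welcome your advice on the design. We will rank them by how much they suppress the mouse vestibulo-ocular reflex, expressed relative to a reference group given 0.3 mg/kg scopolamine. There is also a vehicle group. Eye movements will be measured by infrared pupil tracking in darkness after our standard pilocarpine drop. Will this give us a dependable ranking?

Your scores all depend on the reference group, whose pupils may be too large to track because scopolamine blocks pilocarpine's muscarinic target. Keep the pilocarpine, but add brimonidine 0.2%/timolol 0.5% to the recorded eye, since brimonidine dampens the adrenergic drive to dilate. Apply both in all five groups and at baseline, or the drops will be confounded with treatment. Evidence is limited to reported experience with scopolamine, so verify tracking in darkness for each compound first. Also compare vehicle mice with and without the addition, because brimonidine sedation could resemble vestibular suppression.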